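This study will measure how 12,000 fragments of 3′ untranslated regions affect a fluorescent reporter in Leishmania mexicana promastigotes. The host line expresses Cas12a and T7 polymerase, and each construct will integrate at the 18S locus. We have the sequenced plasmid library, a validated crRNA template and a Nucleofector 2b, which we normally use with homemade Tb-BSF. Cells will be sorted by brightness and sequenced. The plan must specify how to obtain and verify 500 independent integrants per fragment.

A pool made hastily from a few routine transfections would grow well under selection yet hold only a few founders per fragment, so clonal quirks would pass for regulatory effects. Ten million cells in Tb-BSF yield roughly 5,000–7,000 transfectants even with Cas12a cutting, and we need six million. We will therefore combine cutting with the Lonza Basic Parasite Nucleofector kit, which adds roughly 20-fold on the same program, and load ten times more cells.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Here, 12,000 × 500 ÷ (10⁸ × 0.01) gives six. Order twelve to cover a pilot and shortfalls.
2. For each cuvette, combine 10 µg of linearized donor and 10 µg of 18S crRNA template in 20 µL of water, and heat-sterilize. Longer homology arms are unlikely to help once the site is cut.
3. Harvest 10⁸ cells per cuvette, or 20 mL at 5×10⁶/mL. Wash once in Tb-BSF and resuspend in 100 µL of kit reagent.
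4. Add the DNA and pulse the 120 µL once on X-001 in the kit's own cuvette. Keep reagent, cuvette and volume together, because their separate contributions are unknown.
5. Recover in 20–50 mL of medium per cuvette. After six hours, select for the donor (40 µg/mL for puromycin), maintaining selection for the Cas12a construct.
6. Subculture at 10⁷/mL, always carrying more than six million viable transfectants.

Evidence for the kit's advantage is limited, and rates vary between species. We will therefore plate limiting dilutions under selection from a one-cuvette pilot and again from the real pool, before appreciable growth. Efficiency equals −ln(fraction of empty wells) divided by input cells per well, and that value will set the final cuvette number. Before sorting, we will sequence the pool against the plasmid library to check representation.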